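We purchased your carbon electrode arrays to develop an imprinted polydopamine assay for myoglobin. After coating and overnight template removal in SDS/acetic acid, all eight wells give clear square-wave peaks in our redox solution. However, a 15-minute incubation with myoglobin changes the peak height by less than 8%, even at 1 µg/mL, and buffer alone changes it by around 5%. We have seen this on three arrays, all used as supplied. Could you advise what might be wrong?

The likeliest cause is that the overnight SDS/acetic acid wash is damaging or lifting the film, letting the probe bypass the imprinted sites. Clear peaks alone do not show successful imprinting, and your myoglobin response is barely distinguishable from buffer drift.

Check which probe your redox solution contains, too. Even a sound film, if very thin, may hinder ferrocene or ruthenium probes too little after extraction for binding to show. This may not hold for polydopamine, so if you use either, compare the myoglobin response in 5 mM ferri/ferrocyanide in PBS before changing the wash.

Otherwise, to locate the problem, prepare one array with three imprinted wells, three coated without myoglobin and two left bare. Measure in ferri/ferrocyanide before coating, after coating and after extraction, when imprinted peaks should rise but stay clearly below the bare ones. Then check the following:

1. If the non-imprinted wells block after coating but reopen substantially on washing, extraction is too harsh. Compare 30 minutes, one hour and two hours, and choose the time that best separates imprinted from control wells on rebinding. Proteinase K digestion is a gentler fallback. Changes in the bare wells will reveal any effect of the wash on the electrodes themselves.

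2. If coating barely reduces the peaks, coverage is poor, which can happen on untreated printed carbon. Try activating at about +1.5 V for 60 to 120 seconds in phosphate buffer. A usual starting point for deposition is fresh 5 mM dopamine in deaerated PBS at pH 7.4, with 10 to 15 cycles between −0.5 and +0.5 V at 50 mV/s.

3. If only the imprinted wells reopen but they drift, residual SDS or film swelling may be masking binding. Rinse thoroughly with water before using potassium salts, which precipitate dodecyl sulfate. Then repeat buffer incubations until successive readings agree within about 2%.

4. If the baseline is stable but the response remains small, try fresh myoglobin at 10 µg/mL for 30 to 60 minutes under a humid cover.

If untreated bare wells give weak or inconsistent peaks, please send us the lot number and voltammograms so that we can investigate the arrays.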